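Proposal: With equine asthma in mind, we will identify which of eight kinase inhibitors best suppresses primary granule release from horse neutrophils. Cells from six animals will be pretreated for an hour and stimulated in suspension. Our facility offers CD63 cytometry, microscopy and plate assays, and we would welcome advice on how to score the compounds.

Review: The cytometry is tempting, but borrows a marker's reputation from elsewhere, and unexamined sources can then pass for the intended one. The supposedly neuronal synapsin promoter, for example, can also drive expression in hair cells of the gerbil ear.

Here, other vesicles bearing CD63 could disguise your strongest compound. They are probably why mouse neutrophils can retain half their CD63 response with myeloperoxidase release abolished, a gap that differs between pathways.

Whether horses behave likewise needs checking, so rank on supernatant myeloperoxidase, using an equine ELISA, and compare CD63 on the same cells. Because interfering with kinases can depress resting CD63, pair every compound with its own unstimulated wells and subtract that baseline. Exclude toxic compounds, since dying cells leak the enzyme.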